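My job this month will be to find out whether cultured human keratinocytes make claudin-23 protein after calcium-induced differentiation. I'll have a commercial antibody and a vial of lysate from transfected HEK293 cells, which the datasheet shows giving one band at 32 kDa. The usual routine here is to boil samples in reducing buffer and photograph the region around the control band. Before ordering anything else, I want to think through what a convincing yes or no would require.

A band appears wherever the antibody's target ends up after extraction, heating and electrophoresis, and that needn't be the position calculated from its sequence. The vial tells me where plasmid-expressed protein ends up in HEK293 lysate. In intestinal epithelial cells, endogenous claudin-23 can run several times higher than predicted, for reasons still unsettled. I don't know whether keratinocytes do the same, so I shouldn't risk cropping out the answer.

I'll order two independent claudin-23 shRNAs and a non-silencing control, put each into its own culture, and give all three the same density and time in calcium. Half of each lysate will be boiled and half warmed to 37 °C. They'll share a gel spanning roughly 15 to 250 kDa, and I'll photograph the complete, uncut membrane.

If a band is high only in the boiled halves, I'll suspect aggregation and stop boiling. If nothing responds to the shRNAs, qPCR comes before any verdict on the antibody. My evidence for a yes will be a band that both shRNAs diminish, reported with its apparent mass and how I prepared it.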